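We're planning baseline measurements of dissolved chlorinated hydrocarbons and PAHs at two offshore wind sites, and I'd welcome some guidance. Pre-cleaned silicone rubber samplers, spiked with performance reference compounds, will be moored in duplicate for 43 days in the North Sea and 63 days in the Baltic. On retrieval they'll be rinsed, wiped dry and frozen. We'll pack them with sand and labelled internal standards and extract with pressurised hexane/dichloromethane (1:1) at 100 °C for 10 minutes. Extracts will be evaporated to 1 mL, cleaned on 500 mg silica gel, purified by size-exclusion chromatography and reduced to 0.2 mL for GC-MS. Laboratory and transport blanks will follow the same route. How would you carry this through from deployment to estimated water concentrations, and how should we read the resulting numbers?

I picture a dissolved PAH crossing the water boundary layer and growing biofilm into the silicone. Fouling slows its entry, but similarly slows the reference compounds' escape, so they correct for it. After retrieval, a light molecule could evaporate, so I'd wipe, seal and freeze promptly.

Could accumulated organic matter hold it back during extraction? I doubt it: most is wiped away, hot solvent swells the rubber and readily frees the molecule, and silica and size exclusion remove residual lipids and oligomers. Labelled standards share its cleanup and evaporation losses, so bias would require them to behave substantially differently. I'd leave room for swelling and never evaporate to dryness.

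I'd proceed as planned. Check blanks and recoveries, then fit retained reference fractions, relative to undeployed spiked samplers, to obtain each sampler's compound-specific sampling rates, Rs. Calculate Cw = N/[Km(1 − exp(−Rs·t/(Km)))], where N is the blank-corrected amount, m the silicone mass, t the exposure time and K the silicone–water partition coefficient, adjusted for temperature and salinity. This accommodates the different deployment lengths. I'd read the results as freely dissolved concentrations, uncertain by roughly twofold: deployment averages for strongly hydrophobic compounds, but only the final days or weeks for lighter ones that equilibrate.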